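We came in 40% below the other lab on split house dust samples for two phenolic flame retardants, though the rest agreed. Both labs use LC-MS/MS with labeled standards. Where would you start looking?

I'd start by swapping calibration solutions, because a bias in just two compounds most often comes from the standards, and labels won't correct a wrong native concentration. Exchange a few final extracts at the same time.

1. Run both labs' standards against an independent certified solution. Check purity, dilutions and evaporation. You would read low if your stock had concentrated, and they would read high if theirs had degraded.
2. Check whether both compounds have their own labeled analogs in both labs. A borrowed label may correct poorly for suppression or losses. Dilution reveals suppression, and a matched label or standard addition fixes it.
3. If you agree on the same extracts, compare extraction. Labels can't correct for analyte left inside polymer particles, which matters for TBBPA. Extract your residue again with a stronger solvent.
4. If standards agree but extracts don't, also compare ion ratios and chromatograms, since they could be including an interference. Ask for their procedural blanks too.

A steady 40% gap favors calibration, while a variable one suggests matrix effects or uneven splits. If it remains unresolved, have both labs analyze one finely sieved dust, spiked and unspiked.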